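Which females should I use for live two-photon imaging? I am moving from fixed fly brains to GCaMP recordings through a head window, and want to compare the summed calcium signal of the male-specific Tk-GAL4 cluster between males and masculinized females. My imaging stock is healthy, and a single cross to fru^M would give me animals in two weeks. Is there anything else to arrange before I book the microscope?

Put the fru^4-40 deficiency into your imaging stock first, then record from fru^M/fru^4-40 daughters. They develop the full male cluster. Your proposed fru^M/+ daughters develop it incompletely, despite also having one FruM-producing copy, so missing cells could masquerade as weaker activity in a summed signal. Include +/fru^4-40 and fru^M/fru^4-40 males alongside wild-type ones, and never pool the female genotypes. After recording, stain for FruM and count the labeled cells, including dim ones. If you need restricted expression, choose Otd-nls:FLPo, because the hypomorphic fru^FLP knock-in alters the very locus you are manipulating.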